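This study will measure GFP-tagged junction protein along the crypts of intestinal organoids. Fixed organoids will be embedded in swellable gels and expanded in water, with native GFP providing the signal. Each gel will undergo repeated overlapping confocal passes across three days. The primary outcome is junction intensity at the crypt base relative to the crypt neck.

Raw ratios would partly reflect acquisition order, because GFP loses fluorescence with both exposure and time. We will therefore keep 1% (w/w) EDTP (Quadrol) in the expansion water, and hence the gel, and in the imaging bath to brighten GFP and slow its decline. We will minimize exposure and measure the expansion factor.

As support for protection over days is largely qualitative, pilot gels with EDTP and pH-matched controls will undergo the full schedule. Retention will be final divided by initial background-subtracted intensity, with baselines taken after equilibration. Every acquisition will end by revisiting its first field.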